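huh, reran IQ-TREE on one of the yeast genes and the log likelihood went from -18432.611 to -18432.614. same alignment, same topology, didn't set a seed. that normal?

Yes, that's completely normal. Without a fixed seed, IQ-TREE takes a slightly different search path each time and stops optimising branch lengths and model parameters once the gains become tiny. A difference of 0.003 log likelihood units on the same topology is just numerical noise, so keep either run and carry on.

If you want to repeat a run exactly, its seed is recorded near the top of the .log file. Pass that back with -seed and use the same version and settings, ideally on one thread, since multithreading can also shift the last digits.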